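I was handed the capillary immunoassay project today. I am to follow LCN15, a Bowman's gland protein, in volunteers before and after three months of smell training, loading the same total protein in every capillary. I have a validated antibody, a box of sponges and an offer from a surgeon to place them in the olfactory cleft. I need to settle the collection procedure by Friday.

With equal loading, what matters is LCN15's share of the protein. Watching a sponge enter the cleft won't tell me whose secretions it absorbs, and neither will its yield. Head-down lavage should make that share around ten times larger.

I'll have people kneel, forehead to floor, hold 1 mL of 37°C saline in one nostril for a minute, then stand and drain it into a tube.

That advantage isn't widely established, so I'll pilot lavage against sponges in opposite nostrils, judging by LCN15 per unit protein relative to respiratory mucus.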